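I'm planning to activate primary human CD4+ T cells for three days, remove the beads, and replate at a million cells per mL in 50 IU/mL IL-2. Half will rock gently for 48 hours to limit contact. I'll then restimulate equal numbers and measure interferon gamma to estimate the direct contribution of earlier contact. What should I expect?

Your comparison assumes that separating cells leaves them otherwise equivalent. But a state established earlier may need continuing reinforcement, and the means of separation may disturb it. If rocking leaves your cells less activated when restimulation begins, they may make less interferon gamma, and you would credit the whole gap to contact.

Expect lower surface CD25 and ICAM-1 in the rocked half, despite the IL-2. Lost signalling within clusters is a plausible but unproven reason. The size is unknown and other labs' results are mixed, so verify it in your hands.

Use identical plates and volumes, and stain at replating and just before restimulation. For each donor and marker, calculate log2(rocked intensity / static intensity) across live single cells. If the values are negative, describe any cytokine difference as the joint result of motion, contact and activation, even if both halves grew equally well.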